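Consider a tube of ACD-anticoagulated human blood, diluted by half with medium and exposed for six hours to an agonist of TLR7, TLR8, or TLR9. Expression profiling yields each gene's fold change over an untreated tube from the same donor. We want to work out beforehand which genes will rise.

Interferon-stimulated genes rise after a ligand reaches its endosomal receptor and triggers interferon release. Access can depend on chemistry and the surrounding fluid, so predictions transfer safely only when these match too. Isolated mononuclear cells do not match blood.

For this tube, predict IL-1/NF-κB genes with little or no interferon from the oligonucleotides CpG-C and ORN-8L, but interferon from the small molecules R837 and R848. Plasma interference is an unproven explanation, and laboratories' findings conflict. Check paired blood and mononuclear cells, scoring each program as 100 × (genes at least doubled)/(genes in its set).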